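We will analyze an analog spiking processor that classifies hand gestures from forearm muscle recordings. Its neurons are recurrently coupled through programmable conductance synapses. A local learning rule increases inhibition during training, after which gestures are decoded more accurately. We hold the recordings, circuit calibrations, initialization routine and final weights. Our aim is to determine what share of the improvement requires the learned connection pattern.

Gains of this kind arise while learning both strengthens inhibition globally and adjusts it to each neuron's input. The global change alone can produce asynchronous, irregular activity that decodes well. Shuffling keeps the weight values but can pair strong drive with weak inhibition, so its cost can exceed the entire training gain. Our primary control will therefore be a never-trained network at the final balance.

1. We will obtain initial and trained balance from g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|). Here G denotes mean peak conductance including weights, τ the decay constant, V_rest the resting potential, and V_I and V_E the reversal potentials.

2. We will program random weights from the initialization routine and multiply inhibition by g_trained/g_initial. Drawing from the learned distribution would effectively recreate a shuffle. Inputs will stay identical and learning will be off. Should excitation also have shifted substantially, we will match each connection type's mean.

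3. During stimulation, we will compare control and trained rates, interspike interval variability, pairwise correlations and variance in the leading principal components. Rates under 20 Hz, coefficients of variation of 0.8–1.5 and mean correlations under 0.05 roughly indicate asynchronous irregular firing at biological timescales. If regimes differ, we will sweep g and select it by these statistics, without consulting accuracy.

4. Separately, we will shuffle trained weights within connection types and take the same measurements.

5. We will train new readouts for all four frozen networks and calculate F = (trained − matched)/(trained − initial) from held-out accuracy, with intervals across seeds.

An F near zero will mean that suitable dynamics suffice, however badly the shuffle performs. Shuffled accuracy below the initial level will flag damage. A clearly positive F with comparable dynamics will support learned structure.

Evidence that balance can recover nearly everything is limited to a narrow simulation setting, so we will repeat the analysis with more confusable gestures and with gesture sequences.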